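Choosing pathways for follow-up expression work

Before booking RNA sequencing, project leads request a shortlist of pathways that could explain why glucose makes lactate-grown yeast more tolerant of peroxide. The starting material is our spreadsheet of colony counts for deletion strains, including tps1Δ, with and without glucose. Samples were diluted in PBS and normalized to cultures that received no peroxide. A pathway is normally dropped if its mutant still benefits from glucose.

1. Verify that each mutant survives the diluent before dropping its pathway. Hold untreated, pretreated and challenged cells in PBS, growth medium and 1 M sorbitol for 20 minutes, or your longest bench delay. Plate them and divide by the medium counts. PBS can kill tps1Δ cells, seemingly by hypoosmotic shock.
2. Mark any strain showing losses as unresolved. Its spreadsheet value is real survival multiplied by the ratio of stressed to unstressed dilution recovery. If glucose shifts that ratio, a pathway that matters can look irrelevant.
3. Remeasure unresolved strains alongside controls, diluting, quenching and washing in sorbitol if it gave good recovery. No established factor can repair the old values.
4. Use matched prototrophs and gentler peroxide doses for sensitive mutants. Uridine auxotrophy may affect the UDP-glucose needed for trehalose, and excessive killing hides changes.
5. Build the shortlist from validated comparisons with and without glucose, at the same dose within each strain. For trehalose, also measure its level before and after challenge, since accumulation may emerge only during stress.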